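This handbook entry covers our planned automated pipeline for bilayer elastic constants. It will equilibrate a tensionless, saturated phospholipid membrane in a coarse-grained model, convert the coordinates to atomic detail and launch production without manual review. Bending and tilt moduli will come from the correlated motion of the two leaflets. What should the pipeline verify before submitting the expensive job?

1. Run an atomistic pilot, because coarse-grained validation may not transfer. For pure DPPC near 320 K, the leaflet decoupling wavevector qd is about a quarter lower in CHARMM36 than in MARTINI.

2. Compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflet heights. For box side L, fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd. This gives qd alongside the bending and tilt moduli, κ and κθ.

3. Count distinct nonzero magnitudes (2π/L)√(i² + j²), with integer i and j, in that range. Three parameters need at least four.

4. Refit across time blocks and cutoffs, since four points can still give poor precision.

5. Enlarge boxes that fail the count, because extra time creates no wavevectors. Will 1,800 lipids do for CHARMM36 DPPC? Our best guess is yes, so start there and confirm that the errors shrink.

Release the production job only when both the count and the stability test pass.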